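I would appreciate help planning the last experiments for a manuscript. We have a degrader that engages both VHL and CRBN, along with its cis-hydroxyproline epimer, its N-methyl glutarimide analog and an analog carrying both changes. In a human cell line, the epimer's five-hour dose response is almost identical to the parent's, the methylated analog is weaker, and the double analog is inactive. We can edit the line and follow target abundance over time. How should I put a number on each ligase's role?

Base that number on the parent alone, tested in cells lacking each ligase. Your analogs may differ in intracellular exposure as well as in binding. A more available epimer can match the parent through CRBN even when VHL normally does much of the work, so describe the shares as unresolved for now.

1. Make matched VHL and CRBN knockouts, preferably several clones of each, since clonal variation can exaggerate shifts. Collect parent time courses across a full dose range in these and in wild-type cells. This is the experiment that matters most.

2. Validate the lines with your analogs. Expect no degradation from the epimer without CRBN, from the methylated compound without VHL, or from the double analog in any line. Read target protein, because inhibition alone can reduce viability.

3. Fit the remaining fraction at each dose to F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax is maximal loss and λ is the rate constant. Plot λ against dose, discard hook-effect doses and take the plateau as λmax.

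4. Add the two knockout plateaus. If they roughly equal the wild-type value, VHL's share is approximately λmax(CRBN knockout)/λmax(wild type), and CRBN accounts for the rest. Otherwise, give the rate and potency shifts without percentages. If VHL loss changes neither, it offers no detectable benefit in this line.

5. Run the epimer beside the parent in the VHL knockout. Greater epimer potency there reveals an advantage unrelated to VHL.

6. Measure CRBN tracer displacement by NanoBRET in live and lysed cells, and calculate R = IC50(live)/IC50(lysed). Equal lysed values and a lower epimer R point to greater availability. Sample before and after five hours, as gaps can grow.

The exposure explanation has only narrow support so far, so let that last measurement establish whether it applies to your series.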